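Which cells does your method miss? In developing cortex, a small tracer injection meant to label downward-projecting neurons misses the earliest born. Assign all unlabelled cells to the other projection class, and you can get the order of their births backwards.

In developing iNKT immune cells, the deletion tool PLZF-Cre largely misses the youngest stage, and protein persists afterwards. A required receptor can look unnecessary, possibly because it disappears too late. In both fields, coverage depends on developmental history.

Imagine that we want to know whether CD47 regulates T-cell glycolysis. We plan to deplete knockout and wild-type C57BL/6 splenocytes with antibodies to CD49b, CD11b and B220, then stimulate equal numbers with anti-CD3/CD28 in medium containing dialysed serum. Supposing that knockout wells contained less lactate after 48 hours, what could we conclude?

Our tool also depends on maturity, so a developmental subset can slip past and be counted as something else. Immature NK cells are that subset, because they lack all three targets. CD47-deficient spleens have more, leaving fewer T cells per well, which could masquerade as reduced glycolysis. The NK cells also divide, especially in knockouts, pushing lactate the other way. We could conclude only that the mixtures differ.

So stain both genotypes for CD3, CD4, CD8 and NK1.1 at isolation and at readout. Divide your intended T-cell number by the CD3+ fraction to get the number to plate. And because you cannot gate lactate, confirm any difference with CD4+ and CD8+ cells sorted identically from both groups.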